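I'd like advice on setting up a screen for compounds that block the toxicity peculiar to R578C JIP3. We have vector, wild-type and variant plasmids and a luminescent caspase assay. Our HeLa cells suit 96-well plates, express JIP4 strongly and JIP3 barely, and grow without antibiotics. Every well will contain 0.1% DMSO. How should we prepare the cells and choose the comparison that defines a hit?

Solvent toxicity often gets the attention, but your DMSO is low and uniform.

More important is that you're putting a protein into cells where a close relative is already at work. The two together can be lethal without any mutation, probably from too much of one activity, so death stops being a specific signal.

With JIP4 present, both wild-type and R578C JIP3 kill HeLa cells. You could have no mutation-specific window, and might collect compounds that merely relieve JIP3 overexpression.

Deplete JIP4 to expose the variant's own toxicity, and establish that window before screening. Pilot all three plasmids with control and JIP4 siRNA. Plate at about 70% confluence, give 7.5 nM siRNA with RNAiMAX the next day, and follow 24 hours later with 1 µg/mL plasmid in Lipofectamine 2000. Read after overnight exposure and a day of recovery, blotting for depletion and matched expression. Once knockdown leaves vector and wild-type cells healthy while R578C still kills, score hits as rescue of that remaining death.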